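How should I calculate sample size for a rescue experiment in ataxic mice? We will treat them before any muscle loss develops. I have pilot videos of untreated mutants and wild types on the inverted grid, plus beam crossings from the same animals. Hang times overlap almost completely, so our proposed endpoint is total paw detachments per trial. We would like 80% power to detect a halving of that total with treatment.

Change the endpoint before calculating anything, because a successful treatment might increase it. Your total includes hindlimb releases with the forepaws holding, which healthy mice perform far more often. Ataxic mice generally keep their back paws on the wire and take short pauses. You could be powering the experiment to detect deterioration.

Rescore the pilot blind, separating hindlimb releases from forelimb releases, missed grasps and grip losses causing falls. Also sum immobile time, trying a 1 s threshold, as a 3 s rule could miss many pauses. Divide by hanging time if that varies much. Rescue should provisionally mean more hindlimb releases and less immobility. Those directions have limited backing, so check them against your beam data with Spearman correlations inside each genotype.

Then choose one primary endpoint. For 80% power at a two-sided 5% level, you need roughly 16 × (SD/difference)² mice per group, where the difference is the smallest worthwhile shift towards wild type. For sparse counts or skewed times, use simulation instead. Keep the beam as a second outcome, since changes in fatigue or exploration could also move the grid scores.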